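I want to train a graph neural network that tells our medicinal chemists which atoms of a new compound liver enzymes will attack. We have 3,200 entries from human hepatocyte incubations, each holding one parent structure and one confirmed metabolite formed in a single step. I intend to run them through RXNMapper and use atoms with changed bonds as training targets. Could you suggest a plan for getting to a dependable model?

Settle the targets before choosing an architecture, because the network will learn their errors. Your entries omit co-reactants, so added atoms have no source. RXNMapper can map an existing oxygen onto a new hydroxyl and invent bond changes, which probably explains its weakness on such data. Expect roughly 15 to 20 percentage points fewer exactly correct labels than with maximum common substructure (MCS) alignment. LocalMapper does about as well as MCS.

1. Standardise charges and tautomers, then align each pair by MCS.
2. For additions, label the atom gaining a neighbour, detecting glutathione conjugates first.
3. For losses, label the departing carbon at the cut, or the retained neighbour of a departing heteroatom. For ester hydrolysis, label the carbonyl carbon.
4. Review the remaining cases manually, and add symmetry-equivalent atoms throughout.

The mapper ranking rests on one database, so hand-label about 140 random entries and compare tools. Count exact, partial and neighbour-only matches separately, since accepting any overlap hides surplus labels. Then freeze the targets and train, keeping related parents within the same data split.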